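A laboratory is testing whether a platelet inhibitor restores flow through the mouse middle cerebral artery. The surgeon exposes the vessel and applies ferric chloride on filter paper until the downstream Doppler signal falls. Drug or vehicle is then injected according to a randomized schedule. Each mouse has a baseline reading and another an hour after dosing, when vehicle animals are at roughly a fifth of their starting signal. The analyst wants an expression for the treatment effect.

The signal is approximately perfusion times a probe-specific constant, so R = 100 × final signal / baseline cancels that constant. Restoring baseline flow can therefore add 100 − R(vehicle) points. This margin becomes small when a bare filament is withdrawn and flow returns unaided, which is the reason for coating filaments with collagen. Here, ferric chloride produces a platelet-rich thrombus, and controls retain a margin of about 80 points. No added stimulus is needed. Calculate the effect as mean R(drug) − mean R(vehicle), and give its confidence interval, treating each mouse as one observation.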